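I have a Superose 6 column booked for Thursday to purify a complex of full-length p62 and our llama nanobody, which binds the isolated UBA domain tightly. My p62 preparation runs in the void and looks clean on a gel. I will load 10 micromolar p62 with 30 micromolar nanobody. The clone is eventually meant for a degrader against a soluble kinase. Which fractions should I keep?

The usual choice is the void, on the assumption that binding far from PB1 only adds mass. That could discard your complex, because a UBA nanobody can disassemble p62 with PB1 intact. Run p62 K7A/D69A first to locate assembly-defective protein. Keep every fraction through free nanobody, and check for full-length p62 at or slightly before the mutant's position. Only one nanobody supports this warning, so let your gels decide. If p62 shifts there, choose an assembly-preserving clone for your kinase, since a disruptive one may degrade only densely clustered cargo.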